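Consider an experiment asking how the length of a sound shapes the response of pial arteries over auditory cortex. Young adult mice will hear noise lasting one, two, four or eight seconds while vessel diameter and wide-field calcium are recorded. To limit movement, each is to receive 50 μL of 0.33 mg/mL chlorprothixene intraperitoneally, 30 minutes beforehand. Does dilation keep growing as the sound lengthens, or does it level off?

Most people would first confirm a healthy calcium response and then plot peak dilation against duration. To see why that falls short, follow how each measurement is produced.

Sound drives neurons, and their pooled fluorescence gives the calcium signal, C(T), for duration T. Active tissue then signals to vessels, whose smooth muscle relaxes. As a simple bookkeeping model, write the fractional dilation as

R(T) = (Dpeak − D0)/D0 = G(T) × C(T),

where D0 is resting diameter and G covers everything between the pooled signal and the vessel's movement.

A normal C places no constraint on G. Chlorprothixene can leave C nearly intact while severely reducing R, so a flat duration curve could reflect the drug. Blockade of alpha-1 adrenergic receptors on smooth muscle is one conjecture, but reduced firing or arousal, or altered blood pressure or resting diameter, could also be responsible. Indeed, the pooled signal hides substantially weaker responses in neuronal cell bodies.

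Nor can you divide the effect out. Example recordings are too slender a basis for a correction factor, and laboratories disagree about these drug effects. It follows that R must be measured in each state in your own preparation.

1. Select identifiable arteries in a few mice.
2. On separate days, present all four durations awake, under chlorprothixene and under 1% isoflurane. Include sedative followed by isoflurane if you use that pairing, whose effect on dilation remains undetermined.
3. Compare D0 and R(T) within each vessel.
4. Keep chlorprothixene if dilation survives. If it alone suppresses dilation, about 1% isoflurane is the alternative when mice cannot be awake. If the pairing suppresses it, first omit the sedative. If both drugs do, work awake or pilot something else.

Isoflurane makes dilation larger and later and alters neuronal responses, while levels above about 1.5% tend to blunt dilation. Its curve therefore describes the anaesthetised state. To learn how duration normally shapes the response, collect the main series awake.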